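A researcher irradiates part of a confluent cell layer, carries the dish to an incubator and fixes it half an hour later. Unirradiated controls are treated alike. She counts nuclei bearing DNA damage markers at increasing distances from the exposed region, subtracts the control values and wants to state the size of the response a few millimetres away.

**1. In which direction might her estimate be wrong?**

It is probably low. Cells appear to relay the signal by releasing new messengers, which carrying likely dilutes into the bulk medium.

**2. Why does subtracting controls fail to repair this?**

Subtraction removes background damage, but it cannot restore a signal that only irradiated dishes could lose.

**3. What should she do?**

She should keep dishes warm and still until fixation, without replacing the medium. Since evidence is sparse, she should also measure the bias as stationary minus carried response, using equal fixation times and separate controls.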